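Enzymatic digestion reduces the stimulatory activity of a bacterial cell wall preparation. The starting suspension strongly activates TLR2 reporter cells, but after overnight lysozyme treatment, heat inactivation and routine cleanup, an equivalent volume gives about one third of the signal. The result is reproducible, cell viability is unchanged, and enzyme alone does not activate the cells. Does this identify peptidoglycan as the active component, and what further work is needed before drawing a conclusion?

No. The result is consistent with a contribution from peptidoglycan, but my first suspect would be lipoproteins associated with it. They are potent TLR2 agonists, and highly purified peptidoglycan generally loses most or all of its TLR2 activity. Digestion could release them to be lost during cleanup, or change how they are presented to cells.

I would work through the following, starting with the first two.

1. Run a mock digest through identical incubation, heating and cleanup. If it also loses activity, processing is responsible. Include lysozyme added just before heating, since this cationic protein can bind or precipitate agonists. Also spike Pam3CSK4 into the processed enzyme blank, because failure to activate does not exclude inhibition.

2. Find where the activity goes. Assay the digest before cleanup and every fraction normally discarded. Compare full dilution curves, since equal volumes need not contain equal material, and one third of the signal need not mean one third of the agonist.

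3. Confirm digestion by reducing sugar release or muropeptide HPLC. Try mutanolysin if it is incomplete, as O-acetylated peptidoglycan resists lysozyme and could account for the remaining signal.

4. Remove the competing candidates. Use boiling 4% SDS, extensive washing and protease for lipoproteins and lipoteichoic acid, then compare activity at equal muramic acid content. Loss of activity with the polymer intact argues strongly against peptidoglycan.

5. If available, prepare walls from an lgt deletion mutant, which cannot lipidate lipoproteins. This is the cleanest test in Gram-positive organisms. Otherwise, use lipoprotein lipase or hydrogen peroxide, with a synthetic lipopeptide treated in parallel.

6. Test the parental reporter line lacking TLR2, since endogenous NOD receptors can also drive NF-κB.

I would credit peptidoglycan only if activity follows it through purification, survives lipoprotein removal and falls with verified digestion at matched recovery. For now, you can report that lysozyme treatment followed by cleanup reduces the preparation's activity.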